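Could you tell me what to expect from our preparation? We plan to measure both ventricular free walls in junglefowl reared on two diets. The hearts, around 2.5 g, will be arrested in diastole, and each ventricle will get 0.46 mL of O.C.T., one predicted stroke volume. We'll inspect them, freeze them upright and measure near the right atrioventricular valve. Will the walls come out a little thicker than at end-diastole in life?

Your inspection comes before the step that may load the tissue most. When a hollow structure freezes with something watery inside, the inside swells while the outside becomes unyielding. A comfortable fit can turn into a break with nothing more added.

In your hearts, the right free wall has the least muscle to resist the medium. So expect that some may look perfect after injection and prove split when you cut them, probably through that mechanism. Those would have to be discarded, leaving fewer and possibly unrepresentative birds on each diet. Even the intact ones would give a standardized comparison, which need not match thickness in life.

One stroke volume is enough to rupture that wall during freezing, and it is twice what you need to outline the chambers. Use about 0.23 mL per ventricle at 2.5 g, scaling for each heart as half of 0.175 × M^1.05 mL, with M in grams. I can't give you a rupture rate for either fill, so section a few spares at the lower one first. Reduce it again if you find tears or escaped medium, and then keep the same fraction for both diets.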